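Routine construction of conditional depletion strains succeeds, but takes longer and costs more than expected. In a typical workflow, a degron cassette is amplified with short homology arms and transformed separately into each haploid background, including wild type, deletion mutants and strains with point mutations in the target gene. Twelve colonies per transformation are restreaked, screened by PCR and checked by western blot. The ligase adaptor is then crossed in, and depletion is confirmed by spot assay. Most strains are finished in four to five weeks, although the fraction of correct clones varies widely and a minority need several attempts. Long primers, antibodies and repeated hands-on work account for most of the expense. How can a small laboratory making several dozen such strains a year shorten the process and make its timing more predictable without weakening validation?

The biggest saving is to put the ligase adaptor into each background once, validate and freeze those parents, and tag directly in them. Removing the cross should bring most strains down to two or three weeks.

- Lengthen the homology. Short arms are the likeliest source of variable success. Tag each gene once in wild type, then amplify that allele with 300 to 500 bp flanks using ordinary primers for the other backgrounds.
- Put target point mutations on the donor. A wild-type donor can repair a nearby mutation, so sequence that site in every final clone.
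- Avoid shared marker sequences. MX cassettes can recombine into existing MX deletions, so use different promoters and terminators, or replica plate to confirm that the old marker remains.
- Screen before restreaking. Run colony PCR on eight colonies, purify three positives, and confirm both junctions and loss of the untagged allele.
- Blot last. Sequence the fusion and run spot assays first, then test two independent clones with and without inducer using one common tag antibody. This measures depletion directly, while uninduced growth checks tag function.

Run monthly batches with a positive control transformation. After one failure, switch to a cloned or synthesized long-arm donor. Keep crossing for sick backgrounds, where it helps expose suppressors, and tag in a diploid when the fusion may be harmful, especially if a weakened allele is the only source of an essential activity. There even a short, uninduced degron can be lethal, so dissect tetrads to check before repeating haploid transformations. If tagged spores die, introduce a known downstream bypass first, where one exists (such as CDC14-TAB6-1 for dbf2-2 dbf20Δ). It must not mask your readout, and every control should carry it.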